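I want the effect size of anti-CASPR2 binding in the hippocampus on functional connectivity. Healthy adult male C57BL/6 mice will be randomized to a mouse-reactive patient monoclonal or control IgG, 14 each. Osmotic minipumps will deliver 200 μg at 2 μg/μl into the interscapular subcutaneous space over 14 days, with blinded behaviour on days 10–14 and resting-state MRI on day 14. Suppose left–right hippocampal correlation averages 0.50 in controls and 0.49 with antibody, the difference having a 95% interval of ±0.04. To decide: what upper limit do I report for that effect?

The obvious reading is that antibody changes the correlation by −0.01, with a 95% interval from −0.05 to +0.03. That would exclude a reduction greater than about 0.05, or a tenth of the control value.

For that to limit the effect of hippocampal binding, the antibody must actually have bound there. With a ventricular infusion I would be asking about clearance and tissue penetration, but these pumps empty under the skin, with no cannula to the brain. The antibody enters the circulation and meets an intact blood–brain barrier in healthy mice. Brain IgG concentrations are typically only around 0.1% of those in plasma.

As a rough estimate, 200 μg delivered over two weeks might give plasma levels of tens of μg/ml, and so brain levels of tens of ng/ml, a fraction of a nanomolar. A very high-affinity antibody might achieve some binding, but that small supply must load a large pool of tissue CASPR2, and I cannot assume substantial occupancy. Mouse reactivity ensures only that it can bind once it arrives. Randomization and blinding do not fix this, and normal behaviour would be equally consistent with poor exposure. I could get these same numbers even if hippocampal binding had a large effect.

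To measure that effect, I should connect the pumps to intracerebroventricular cannulas, using MRI-compatible hardware and identical surgery in controls. I should then confirm bound human IgG in the hippocampus of perfused brains, compared with control IgG. The same staining in the subcutaneous animals would show whether any appreciable binding occurred.

From this design I can report no upper limit for the effect of hippocampal binding. The limit of about 0.05 applies only to the reduction caused by this subcutaneous regimen in healthy mice, with hippocampal exposure unverified and probably low.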